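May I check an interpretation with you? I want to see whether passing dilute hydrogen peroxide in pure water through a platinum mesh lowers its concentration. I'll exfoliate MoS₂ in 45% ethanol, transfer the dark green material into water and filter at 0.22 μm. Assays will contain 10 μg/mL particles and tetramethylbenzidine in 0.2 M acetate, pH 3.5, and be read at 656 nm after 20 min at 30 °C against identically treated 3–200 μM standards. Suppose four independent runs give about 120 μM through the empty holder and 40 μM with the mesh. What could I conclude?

The obvious reading is that the mesh removes about two thirds of the peroxide. That makes chemical sense, since platinum decomposes it to water and oxygen. Your MoS₂ acts as a peroxidase mimic, so less peroxide gives less blue oxidised tetramethylbenzidine, and both readings fall within your standards.

Could some of that signal come from the particles themselves? They are dark green, MoS₂ absorbs near 656 nm, and they might oxidise a little substrate using dissolved oxygen alone. So I would expect some absorbance even without peroxide. To mislead you, though, it would have to differ between samples and standards, or between the two streams. Every assay gets the same 10 μg/mL of particles, the same buffer and the same 20 minutes at 30 °C. That background therefore goes into the intercept of your calibration, and it can't create an 80 μM difference.

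Might the mesh change the background indirectly, through the oxygen it makes? Decomposing 80 μM peroxide yields only 40 μM oxygen, against roughly 250 μM already in air-saturated water. Any extra oxidation would also add colour, making the mesh look slightly less effective. And with samples in pure water, 0.2 M acetate will hold the pH equal throughout. Meanwhile, the empty holder accounts for peroxide lost to tubing, handling and time.

So the straightforward reading holds. With four independent runs agreeing, you can conclude that passage through the mesh lowers hydrogen peroxide from about 120 to 40 μM, a fall of about 80 μM or 67% relative to the empty holder, at the flow rate and starting concentration you used. Report that with the spread across runs.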